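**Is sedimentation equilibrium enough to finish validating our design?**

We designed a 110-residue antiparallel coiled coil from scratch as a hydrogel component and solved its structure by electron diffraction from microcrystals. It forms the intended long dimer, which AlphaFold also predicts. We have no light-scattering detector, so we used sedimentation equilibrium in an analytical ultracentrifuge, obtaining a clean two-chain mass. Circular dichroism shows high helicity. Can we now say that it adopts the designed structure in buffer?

Measure its length and cross-sectional radius by size-exclusion-coupled small-angle X-ray scattering before making that claim. Sedimentation equilibrium reports mass regardless of shape, so it would give the same answer if both chains bent into hairpins and formed a stubby four-helix bundle. Electron diffraction still describes a crystal, and when helix packings are nearly equal in energy, crystal growth and AlphaFold can settle on the same alternative.

Choose a loading concentration that gives essentially pure dimer. Calculate the distance distribution, P(r), whose maximum dimension should be near 165 Å for your design, at 1.5 Å per residue. Then obtain the radius Rc from the straight region of ln[qI(q)] = constant − q²Rc²/2, with qRc no higher than about 1.3. Expect approximately 8–9 Å across a two-helix rod. A radius of 10–14 Å together with a length around 80 Å would favour hairpins.

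Finally, compare χ² and residuals for complete models of both folds. The radius ranges are empirical, and the concern comes from just one protein, so your design may pass. Confirming its exact register would take crosslinks or mutations.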